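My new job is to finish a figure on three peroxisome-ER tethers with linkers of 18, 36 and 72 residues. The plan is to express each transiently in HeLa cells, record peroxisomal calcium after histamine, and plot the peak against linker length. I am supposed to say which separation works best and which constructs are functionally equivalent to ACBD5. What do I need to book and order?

That plot would treat the linker as a ruler, but a linker can also change tether targeting and peroxisome position. The evidence is qualitative and covers one pair that also differs in rigidity, so I have to look at my own three.

My first booking is the microscope, 24 hours after co-transfecting tether and sensor. Using a peroxisome marker, I'll compare targeting and position at similar total tether brightness. If they differ, I'll try matching cells on peroxisomal tether signal and position, and redesign if few cells overlap.

Equivalence needs its own experiment, because a tether can boost normal cells without detectably rescuing depleted ones. I'll order control and ACBD5 siRNA, plus a non-bridging construct. Every construct gets tested under each siRNA, with siRNA going in 72 hours before imaging and plasmids 24 hours before. I'll measure the rise after 100 µM histamine in calcium-free buffer and test the tether-by-depletion interaction across independent transfections.

Unless electron microscopy shows different gaps with targeting, position and contact extent matched, I'll label the axis by construct and make no claim about separation.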